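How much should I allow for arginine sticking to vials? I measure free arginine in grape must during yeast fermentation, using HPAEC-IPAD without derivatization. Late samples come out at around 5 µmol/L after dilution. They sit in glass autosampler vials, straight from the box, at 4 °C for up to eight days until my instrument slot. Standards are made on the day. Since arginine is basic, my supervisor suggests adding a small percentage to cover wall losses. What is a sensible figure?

Don't add anything, because your numbers are more likely too high already. Arginine comes off that column very early, alongside something that new glass appears to release into water. The extra signal builds during storage, from around 0.5 µmol/L in arginine equivalents to around 2.5 after a week in the fridge. That could be half of what you are reporting, and same-day standards carry only the small initial amount. Those sizes rest on limited evidence and may differ for your supplier.

Here is how I would sort it out.

1. Before anything else, fill several of your vials with pure water and refrigerate them for eight days. Run them beside freshly filled ones, and do the same with polypropylene vials. Express any signal at the arginine time as a concentration, b.
2. Estimate the percent error as 100 × b/C, where C is the true level after dilution. For less than 5% error at 5 µmol/L, b has to be below 0.25 µmol/L.
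3. Move samples, standards, and blanks to polypropylene, which may show a small, constant dip. Start again from must that has not sat in those glass vials, since transferring the old dilutions carries the contaminant along. If you are stuck with glass, give it 12 hours in detergent, a thorough pure water rinse, and drying at 80 °C. Then repeat step 1, as washing is not proven to last through storage.
4. Choose dilutions inside a range you have verified, such as 1.5–30 µmol/L fitted with a quadratic. Recalibrate often, because the electrode loses sensitivity over days.
5. Analyze uninoculated must unspiked and with three levels of added arginine. Recovery should be 90–110%.
6. Verify the must's own peak by a different separation, such as ion-pair reversed phase on a less diluted sample. Must contains real arginine, but a matching retention time does not prove that the whole peak is arginine. Avoid a fixed subtraction for any interferent, since the yeast may use it up.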